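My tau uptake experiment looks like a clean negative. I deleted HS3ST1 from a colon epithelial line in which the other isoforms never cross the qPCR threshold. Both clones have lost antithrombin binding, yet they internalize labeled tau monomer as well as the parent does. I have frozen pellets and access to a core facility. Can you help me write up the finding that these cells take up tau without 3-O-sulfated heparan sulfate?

You can write that HS3ST1-dependent, antithrombin-binding sites are unnecessary for tau uptake here. Ruling out 3-O-sulfation goes too far. Antithrombin reports on a subset of motifs, and silent qPCR wells cannot exclude the rest. Your clones might retain well over half of the modification, although data on this are sparse.

Send the core about four million cells of each genotype, with these instructions.

1. Release the chains with protease, add a carbon-13 recovery standard, then purify by anion exchange and desalt.
2. Spike with several carbon-13 3-O-sulfated oligosaccharides, cleave with heparin lyases I and II, and add labeled disaccharides.
3. Label with 2-aminoacridone and run LC-MS/MS, covering tetrasaccharides as well as disaccharides, or many sites will be missed.
4. Compute amounts as native area divided by standard area, times standard added. Check recovery and other sulfation, then compare individual species and totals.

Whatever persists, or lies outside the panel, is still a possible tau binding site. Follow up with heparinase and, if uptake falls, competition between oligosaccharides differing by one 3-O-sulfate, bearing in mind that charge alone can create a preference.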